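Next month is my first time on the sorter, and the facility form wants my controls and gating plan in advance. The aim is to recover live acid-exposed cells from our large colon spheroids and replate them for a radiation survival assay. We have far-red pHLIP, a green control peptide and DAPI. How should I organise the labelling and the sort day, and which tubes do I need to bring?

I'd label with both peptides and sort live far-red-positive, green-negative cells, assuming your control is pH-insensitive. Both peptides stick to the rim, while only pHLIP builds up in the acidic core, so far-red alone would mix the two.

1. Pilot the labelling beforehand, as the pattern can vary with cell line and peptide variant. Start with 2 µM of each peptide for 24 hours, in conditioned medium to preserve acidity, using spheroids of 500 µm or more with little necrosis. Check an equatorial section for a double-labelled rim, a dim band and a bright far-red core.
2. On the day, wash, dissociate for 10 to 20 minutes in Accutase, filter at 40 µm and keep cold. Sort promptly, as pHLIP can leave at neutral pH.
3. For compensation, bring unstained, far-red only, green only and DAPI only tubes (including some heat-killed cells). Also bring both peptides without DAPI, and your sample with about 0.5 µg/ml DAPI. Add cells labelled at pH 6.5 and 7.4 as biological controls.
4. Gate on scatter, singlets and DAPI-negative cells, then plot far-red against green. Collect far-red-positive, green-negative cells as acid-exposed and far-red-negative cells for comparison, leaving out the double positives.
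5. Request a 100 µm nozzle, low pressure and purity mode. Bring collection tubes containing complete medium, and rerun a little of each fraction.

Collect an all-live fraction too, to show the effect of sorting. Each fraction needs its own unirradiated plates, because core cells often plate poorly. Keep the interval before irradiation constant, and irradiate before dissociation instead if you want to include protection by hypoxia, since sorted cells reoxygenate.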